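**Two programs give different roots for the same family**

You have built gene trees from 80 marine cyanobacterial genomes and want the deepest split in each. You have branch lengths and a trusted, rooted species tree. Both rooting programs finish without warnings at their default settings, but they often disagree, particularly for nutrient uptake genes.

**Likely cause:** Reconciliation rooting is misled by tree error and by heavy horizontal transfer, which shifts its roots toward terminal branches.

**Fix:** Obtain minimal ancestor deviation (MAD) roots, then count transfers by reconciling against the species tree. Where there are more than roughly 0.05 per leaf (0.1 for almost flawless trees), trust MAD, which beats even tuned parsimony there. Reroot the remainder by parsimony, changing loss/duplication/transfer costs from 1/2/3 to 1/2/5.

**Avoid:** Do not discount transfers because they are common. Lowering their cost makes root placement worse.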